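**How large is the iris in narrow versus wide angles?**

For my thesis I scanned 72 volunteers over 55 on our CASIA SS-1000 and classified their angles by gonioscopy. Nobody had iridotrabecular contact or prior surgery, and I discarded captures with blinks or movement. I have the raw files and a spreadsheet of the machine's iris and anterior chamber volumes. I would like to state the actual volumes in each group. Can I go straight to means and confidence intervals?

A crisp OCT image can still carry the wrong outline. Light fades as it passes through iris pigment, leaving the root poorly defined, and the pupil edge is hard to separate from the lens. The machine consequently tends to draw too little iris, by around 3-3.5 µL or 7-10%. Averaging would just give you a tight interval around a low value. Its chamber figure runs only about 1% high and is often usable.

Open the raw files and work through all the radial slices.

1. Spend most of your effort on the root, which is almost always misdrawn. Drag it out to where the iris joins the ciliary body.
2. Take the inner tip all the way to the pupil margin, which you should expect to do more often than not. Make sure the back edge follows the outer border of the pigment epithelium.
3. Put the angle recess at the real apex. It usually lands too far back, adding false chamber space.
4. Redraw the front of the lens as needed.
5. Ask someone else to check your work, then recalculate both volumes with V ≈ (π/N) Σ(A × r). With N evenly spaced full-width slices, you sum over 2N halves. A is the area in mm² and r is its centroid's distance from the scan axis in mm, giving µL. That factor of r is why a small missing root costs so much.
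6. Look again if an iris gets smaller or a chamber shifts beyond a few percent.

Do this for both groups. Narrow angles attract more iris and recess mistakes and wide angles more lens mistakes, but the volume corrections are similar.

For any lost files, add 3-3.5 µL to the iris, reduce the chamber by 1%, flag both as estimates, and see whether your conclusions survive iris additions of 0-8 µL. The offset is not well established across software versions or populations, so compare it with your retraced eyes.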